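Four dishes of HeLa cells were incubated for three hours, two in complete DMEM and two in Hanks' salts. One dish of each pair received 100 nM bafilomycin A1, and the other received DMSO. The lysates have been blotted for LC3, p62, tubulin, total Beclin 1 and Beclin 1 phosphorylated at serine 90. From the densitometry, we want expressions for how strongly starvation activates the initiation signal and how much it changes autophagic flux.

A phospho-S90 band records the response to bafilomycin as well as the response to starvation. At this dose and duration, the drug induces the band even in fed cells, probably because inhibiting the vacuolar ATPase generates reactive oxygen species.

First, remove differences in protein amount by defining P = phospho-S90/total Beclin 1. Call the resting value p, and write the four lanes as multiples of it.

| Medium | DMSO | Bafilomycin |
|---|---|---|
| Fed | p | D × p |
| Starved | S × p | C × p |

We want S. Dividing the starved DMSO lane by the treated fed lane gives S/D, which is too small whenever D exceeds one. Comparing the treated lanes gives C/D, which need not equal S, because the stresses cannot be assumed to add or multiply. Only the drug-free pair isolates starvation:

**S = P(starved, DMSO)/P(fed, DMSO).**

Second, isolate the drug effect by holding the medium constant:

D = P(fed, bafilomycin)/P(fed, DMSO).

Existing evidence is qualitative, so D must be measured in your cells.

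Third, test its origin. Give additional fed dishes 5 mM N-acetylcysteine for one hour, followed by bafilomycin or DMSO. Disappearance of the induced band supports the oxidative explanation, which so far has thin backing. Keep these dishes out of the main calculation, since antioxidants may alter autophagy.

Fourth, derive flux. Blocking lysosomes preserves LC3-II that would have been degraded, so within each medium:

Flux = (LC3-II/tubulin with bafilomycin) − (LC3-II/tubulin with DMSO).

Compare this difference between media. Because mimicking S90 phosphorylation raises basal autophagy, the drug might inflate fed flux, although that bias is unproven. Cross-check with p62 loss in the DMSO lanes.

Finally, if D approaches S, find a shorter exposure that still accumulates LC3-II while inducing little phosphorylation. Verify any doubtful band with nonphosphorylatable S90A Beclin 1, which should lack the signal.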